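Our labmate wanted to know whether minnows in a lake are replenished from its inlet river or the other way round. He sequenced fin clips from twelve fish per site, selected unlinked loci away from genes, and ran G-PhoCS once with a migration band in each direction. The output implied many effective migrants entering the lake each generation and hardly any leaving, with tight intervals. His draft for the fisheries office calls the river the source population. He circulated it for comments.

The source claim should come out for now. When migration exceeds roughly one effective migrant per generation, G-PhoCS estimates can shift substantially between runs, and the next chain might make the lake the source. These fish probably form nearly one breeding population, leaving little trace of the direction of movement. Tight intervals describe only the explanation this chain settled on. Either rate could be inflated, and no accepted adjustment repairs that.

The revision needs the following work.

1. Complete at least three independent chains, giving each its own seed.
2. Within each chain, calculate Nm(river to lake) = M(river to lake) × θ(lake) / 4. Here M is migration rate and θ is population size, both scaled by mutation. For movement upstream, use the upstream rate and the river's θ.
3. Set the runs side by side and compare amounts and directions. A value over about 1 either way puts both in question, including "hardly any leaving." Do not combine runs that contradict each other.
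4. Generate sequences with the minnows' population sizes, divergence time and sampling design. Impose one-way and symmetric migration at Nm = 0.01, 0.1, 1, 2 and 10. Fit each dataset several times with the same settings, looking for wrong directions and spurious imbalance.
5. Tabulate all runs. The largest Nm may serve as a single summary if it is identified as a maximum, since it tends to overstate flow.
6. Seek separate evidence of extensive exchange, such as FST near zero or a site-frequency-spectrum model.

The cutoff has been examined under few conditions, so step 4 is his best guide to these particular fish. Reproducible estimates below it could be published with directions and credible intervals. Otherwise, unless the chains and simulations both warrant more, the office should read: "Gene flow between lake and river appears high enough to limit neutral differentiation. We cannot determine its precise amount or prevailing direction."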